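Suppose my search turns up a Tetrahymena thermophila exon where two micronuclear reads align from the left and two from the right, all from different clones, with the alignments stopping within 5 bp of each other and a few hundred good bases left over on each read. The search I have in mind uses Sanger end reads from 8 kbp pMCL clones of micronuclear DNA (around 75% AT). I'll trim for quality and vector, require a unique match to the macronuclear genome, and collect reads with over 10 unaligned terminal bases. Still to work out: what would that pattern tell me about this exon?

Let's draw the macronuclear exon as a line. Two reads follow it from the left and then leave it, and two follow it from the right and leave at nearly the same point. Each continues for hundreds of good bases, so we aren't looking at ragged read ends. This is what we would get if the micronuclear copy contained extra DNA there, with the tails reading into its opposite ends. A few bases of disagreement are expected if a short repeat flanks the insertion.

Could cloning have produced this? AT-rich DNA can delete or rearrange in E. coli, and ligation can create chimeras, so we would distrust a single partly aligned read. Here, though, four separate clones would have to break within the same 5 bp, from both directions. Random chimeras are very unlikely to do that, even across a genome-wide search. A fragile sequence could break repeatedly, but deletions would generally leave tails matching nearby macronuclear DNA. We can check that the two left tails agree with each other, that the two right tails do too, and that neither pair maps nearby or to vector or E. coli.

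We should also ask whether the reference or annotation is wrong. A local assembly error could mimic an insertion, but that is unlikely if macronuclear reads cross the point continuously. Transcript evidence would establish whether the position is really exonic, and whether it is coding or untranslated.

So our reading is that this exon is interrupted in the micronucleus by an internal eliminated sequence, which is removed from the DNA during macronuclear development. If the site is coding, excision must be precise enough to restore the reading frame, unlike most Tetrahymena eliminations, which have variable boundaries. The tails give us the element's ends, but its full length needs their overlap, sequencing through a clone, or PCR across the site in micronuclear DNA.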